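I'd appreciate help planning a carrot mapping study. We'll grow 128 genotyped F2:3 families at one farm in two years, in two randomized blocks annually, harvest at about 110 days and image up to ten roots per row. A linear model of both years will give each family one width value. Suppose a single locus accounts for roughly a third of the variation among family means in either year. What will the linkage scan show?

The scan should show one strong peak at or near that locus, with a LOD score of roughly 11 or somewhat higher. That is well above a typical genome-wide permutation threshold of about 3.5 to 4.

The estimate comes from LOD ≈ −(n/2) × log10(1 − R²). With 128 families and a third of the variance explained, this gives about 11, assuming markers lie reasonably close to the locus. Sampling could move the observed value by several units, but missing the locus altogether is very unlikely.

Families may respond differently to the two seasons, so it is fair to ask whether pooling would blur the peak. To erase it, the allele that widens roots in one year would have to narrow them in the other. You have specified a similarly large contribution in each year, and a reversal of such an effect at the same farm and harvest age is implausible. The model removes the overall year difference, while averaging four plots per family reduces plot error and season-specific responses. Pooling should therefore preserve the signal and will probably strengthen it.

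Expect elevated scores along a broad stretch of that chromosome, with a support interval of roughly 10 to 20 cM, because an F2 population provides limited recombination. Family means at the peak marker will show which parent contributes the wider-root allele. Loci explaining only a few percent each will mostly stay below the threshold.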